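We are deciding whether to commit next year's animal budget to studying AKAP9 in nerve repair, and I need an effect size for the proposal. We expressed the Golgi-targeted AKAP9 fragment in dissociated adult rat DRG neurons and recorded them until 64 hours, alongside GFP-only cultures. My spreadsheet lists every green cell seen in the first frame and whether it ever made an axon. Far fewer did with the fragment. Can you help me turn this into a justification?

An estimate from that spreadsheet would count dying neurons as neurons unable to initiate, and could exaggerate your case. The fragment lowers viability during extended culture. Deleting the dead cells will not fully repair the estimate, since survivors may be the weakest expressers. Nobody should assume a precise onset for this toxicity, so review your movies for deaths.

Base the decision on a repeat using CRISPR. Introduce a BFP-tagged Cas9 construct against AKAP9, together with membrane GFP, into freshly dissociated cells. Include independent guides and a non-targeting one. This is early enough to suppress initiation across your whole recording. At 48 hours, check depletion by immunostaining and loss of γ-tubulin recruitment by GM130/γ-tubulin proximity ligation against controls of the same age.

Record from 24 to 64 hours and have a blinded colleague score each animal:

Initiation fraction = neurons starting a sustained axon ÷ viable neurons that began without one.

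Provided survival is similar, quote the difference from controls. Describe it as an effect on initiation in culture, since it does not establish anything about elongation.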